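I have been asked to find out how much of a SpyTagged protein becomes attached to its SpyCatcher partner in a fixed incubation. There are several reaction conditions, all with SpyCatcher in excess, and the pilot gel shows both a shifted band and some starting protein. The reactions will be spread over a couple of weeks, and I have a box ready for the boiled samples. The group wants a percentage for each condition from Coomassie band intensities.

Above all, I must run each sample as soon as it has been boiled. Heating in SDS may not stop this reaction for good, possibly because some SpyCatcher refolds. Conjugate could keep accumulating in that box, making my oldest samples look best. Reboiling would not break the bond, and a sharp band would tell me nothing about when it formed.

So I will have the gel ready before each reaction ends. At the chosen time I will add SDS buffer, heat at 95 °C for five minutes and start the run, which separates the partners. Reactions done on the same day will get staggered starts so that they finish together. Each day will get a fresh gel with the same unreacted reference.

The coupled fraction is 1 − U/U0, where U is the intensity of the unshifted tagged protein and U0 is that of the equally loaded reference.

If I cannot avoid storage, I could add a large excess of free SpyTag peptide before denaturing, to use up the remaining SpyCatcher, and freeze aliquots at −80 °C. That is reasonable but unproven, so it needs two checks. First, I would split an incomplete reaction, running one aliquot at once and the rest after my longest planned storage, thawing and warming included. Second, I would denature the partners separately, mix them at the usual concentrations, and run that mixture both fresh and after the same storage. I would accept storage only if fresh and stored values agreed within replicate variation and the mixture showed negligible conjugate.

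The evidence is thin and concerns the original pair. Roughly twofold inflation seems possible, but its dependence on time and temperature is unknown, so I cannot correct for it. Anything already stored without these checks gets reported as an upper bound, and I repeat that reaction.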